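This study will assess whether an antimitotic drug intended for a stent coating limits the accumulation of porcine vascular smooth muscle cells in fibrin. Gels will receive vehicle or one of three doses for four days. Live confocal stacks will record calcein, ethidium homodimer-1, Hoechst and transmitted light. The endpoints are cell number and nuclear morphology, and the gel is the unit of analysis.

Cells with disturbed mitosis can persist without a Hoechst-visible nucleus while still excluding a dead-cell dye. A nuclear count would omit them and overstate the drug's effect on cell number. We will therefore count cell bodies.

Bodies will be segmented from calcein without nuclear seeding or roundness limits. Ethidium-positive cells will be added, transmitted-light-only bodies flagged, and inseparable clusters reported by number and size. DNA will be segmented separately and allocated to enclosing bodies, using a debris cutoff chosen after viewing treated cells.

Each gel will yield a cell total, the proportion with fragmented nuclei, and the proportion f with no detectable nucleus. Cells in the last group will remain in the dataset with morphology coded as missing. Every morphology summary will be accompanied by f.

How often this drug removes nuclear signal is unknown. Blinded manual body counts will verify all groups, and vehicle f should be near zero. Apparent nuclear absence will be checked through the full stack and with a second DNA dye after fixation.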